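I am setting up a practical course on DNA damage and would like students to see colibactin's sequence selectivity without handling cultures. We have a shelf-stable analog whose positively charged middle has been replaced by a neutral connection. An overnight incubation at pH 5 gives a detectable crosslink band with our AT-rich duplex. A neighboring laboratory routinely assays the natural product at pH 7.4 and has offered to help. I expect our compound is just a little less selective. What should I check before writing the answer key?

Establish which duplex wins, because your answer key could be backward. A cationic hydrogen-bond donor can do two jobs: stabilize binding in the AT-rich minor groove and disfavor sites where guanine amino groups get in its way. Removing it makes the native site worse and those other sites better. Nothing makes these changes stop at a tie, since the rest of the molecule has preferences too. A band on one duplex cannot reveal this.

1. Build a matched panel with one candidate site per duplex, as overlapping sites can inflate yield. Introduce GC pairs singly and doubly at central, reacting and flanking positions. A site may tolerate one change yet fail with two.
2. Test the whole panel with both agents. If your neighbors use producing bacteria, ask them to include the isogenic nonproducer. Bring the pH and buffers as close together as possible.
3. Find each agent's best substrate and select an exposure that leaves it below saturation. An overnight reaction may hide differences.
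4. Run denaturing gels and calculate X/(X + U), where X and U are the crosslinked and uncrosslinked intensities. Rank duplexes separately for each agent, because their effective doses differ.
5. Identify the modified bases through heat depurination, piperidine cleavage and either sequencing gels or mass spectrometry. Include apparently negative samples, which may carry adducts on just one strand.
6. Compare the intact crosslinked duplex's added mass with the expected value. Agreement does not tell you which isomer reacted.

Present the analog as a model of colibactin's selectivity only if the rankings and modified bases match, including at the sites colibactin avoids. Reversal is a serious possibility, but the evidence is narrow and does not separate the linker's effect from those of pH and cyclization. Write the key from your own panel.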